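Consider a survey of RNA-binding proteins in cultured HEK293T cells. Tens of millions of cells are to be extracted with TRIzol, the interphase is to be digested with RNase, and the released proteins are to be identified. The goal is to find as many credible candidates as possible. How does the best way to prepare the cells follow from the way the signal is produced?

Signal comes from protein held at the interphase by RNA and then freed by digestion. A better preparation therefore raises RNase-dependent recovery without admitting non-binders.

In these cells, formaldehyde recovers much more than 254 nm UV at 400 mJ/cm², still needs RNase and likewise excludes histone H3 and actin. It therefore suits discovery. RNase dependence shows only that RNA held the protein somehow, so direct contact needs separate evidence.

Hence, fix with 0.1% formaldehyde for 10 minutes at room temperature, quench with 125 mM glycine for 5 minutes, and confirm key hits using UV against an uncrosslinked control.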